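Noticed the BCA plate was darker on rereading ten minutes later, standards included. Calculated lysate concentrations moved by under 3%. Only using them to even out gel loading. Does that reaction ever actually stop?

Not on any timescale that matters at the bench, as BCA has no true endpoint. Protein keeps reducing copper, which BCA binds to give the purple colour, so the plate goes on darkening for hours. Your standards and lysates darken at nearly the same rate, which is why the concentrations barely moved.

A shift under 3% is within ordinary pipetting error and won't show on a gel. Use either reading with the standard curve from that same read, and go ahead and load.

For future plates, incubate for 30 minutes at 37 °C, cool for about five minutes to slow the reaction, and read with standards on the same plate. A late read is usually fine too, provided the top standards haven't flattened out and your samples still fall within the curve.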